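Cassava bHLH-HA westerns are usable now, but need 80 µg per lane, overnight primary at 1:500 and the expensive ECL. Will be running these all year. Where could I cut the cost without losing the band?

Start with the primary antibody, which is probably your biggest cost at 1:500. Change one thing at a time against your current conditions.

- Cut the membrane to a strip around your band and incubate it in 1 to 2 mL in a sealed pouch.
- Reuse the primary, usually three to five times, stored at 4°C in BSA with 0.02% azide. Omit azide if it's HRP-conjugated.
- Keep the sensitive ECL, but use only a few hundred microlitres per strip.
- Try a crude nuclear prep from young leaves. Removing most of the Rubisco enriches your bHLH, which may allow 1:2,000 primary or a mid-priced ECL.
- If your experiments allow, test the tissue where the native gene is most active. Even with a constitutive promoter, the protein may be more stable there, so you could need less antibody.

Freeze single-use aliquots of one good extract and run one on every blot, so you can tell tired antibody from a real drop in protein.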